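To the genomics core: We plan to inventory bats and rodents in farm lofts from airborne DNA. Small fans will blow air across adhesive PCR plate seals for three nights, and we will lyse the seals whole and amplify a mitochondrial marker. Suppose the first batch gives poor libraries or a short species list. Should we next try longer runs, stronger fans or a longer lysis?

All three options keep a collecting surface that was picked for holding dust and that then goes into the tube with the sample. Whatever such a surface releases may hamper DNA recovery or amplification, in which case catching more achieves little.

Here the suspect is the seal. On passive outdoor collectors, plate seals give multiple off-target bands across kits and primer pairs, and changing lysis time or removing inhibitors does not cure them. The reason is unconfirmed. If your seals behave likewise, you could spend the budget on non-specific products and blame the lofts for having few animals.

We would change the collector and extraction together. For passive sampling, the best starting point is dry sterile cotton gauze with DNeasy Blood & Tissue. On limited evidence, it gives about twice the taxa of paraffin gauze, and most of that lead disappears with other kits.

Since fans may change the ranking, run a pilot. Expose equal areas of cotton and seal side by side, and assign replicates at random to DNeasy or your current kit. For DNeasy, lyse each piece whole for one hour without bead beating, and elute twice with 50 µL. Check the PCR products on a gel, send us only those with clean bands of the expected size, and adopt the pairing that gives the most wild taxa per collector.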